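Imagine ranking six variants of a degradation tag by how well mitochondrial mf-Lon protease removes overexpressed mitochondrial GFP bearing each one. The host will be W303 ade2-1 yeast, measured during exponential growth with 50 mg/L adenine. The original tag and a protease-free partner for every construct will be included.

Question 1: Would uniformly bright cultures show that the variants fail?

No. In this yeast, even the original tag gives visible GFP loss only once adenine is low.

Question 2: How should the cultures be prepared?

At OD600 1.2–1.5, wash and resuspend them near OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. Wait at least 2–3 hours.

Question 3: Can the pre-shift readings serve as undegraded references?

No, because a new variant could cause loss earlier. Rank each against its protease-free partner, shifted and harvested simultaneously.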